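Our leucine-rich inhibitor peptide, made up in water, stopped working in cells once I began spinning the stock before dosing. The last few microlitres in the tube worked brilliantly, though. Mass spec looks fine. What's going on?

Your peptide is almost certainly aggregated or incompletely dissolved, and the spin is pelleting it. Previously you dosed a suspension. Now you dose depleted supernatant, and the last few microlitres hold the concentrated material. Leucine-rich peptides often do this in water, and the pellet can be invisible. Routine mass spec confirms identity but says little about how much is in solution.

To confirm it, mix an aliquot, keep half and spin the rest as usual. Compare the unspun sample, supernatant and pellet by HPLC peak area, dissolving each in DMSO and accounting for volumes. Absorbance at 280 nm also works if the peptide contains tryptophan or tyrosine. Most of it should be in the pellet. Tube adsorption can add to losses, but wouldn't explain the potent dregs.

For the next experiment, dissolve fresh powder in dry DMSO at 5 to 10 mM, with brief bath sonication, and freeze single-use aliquots in low-binding tubes. Adding a little DMSO to the water stock may not dissolve particles that are already there. Add the new stock directly to warm medium with rapid mixing, avoiding an intermediate dilution in water or PBS. Keep DMSO around 0.1%, at most 0.5%, with a matched control. Dissolved peptide may be more potent, so extend your doses at least tenfold lower. The benefit varies between peptides and labs, so compare old and new preparations on cells and look for particles at 200× beside vehicle. If the peptide contains cysteine or methionine, DMF avoids the oxidation risk. Stubborn aggregates usually yield to dissolving in HFIP and evaporating it in a fume hood before adding solvent.

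You also need to know whether the activity comes from dissolved peptide or from the particles themselves, which can stress cells and mimic inhibition. Spin the new dosing medium at about 16,000 g for 15 minutes and compare spun and unspun dose responses, including a viability readout and ideally a scrambled control. If activity survives spinning and the cells stay healthy, solubility was probably the whole problem. If it pellets again, try lower concentrations or an analogue with a solubilising tag, and confirm target engagement before calling the effect specific.

Either way, repeat your earlier potency measurements, because the delivered doses were uncertain, and keep any remaining pellets, since they contain your peptide.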